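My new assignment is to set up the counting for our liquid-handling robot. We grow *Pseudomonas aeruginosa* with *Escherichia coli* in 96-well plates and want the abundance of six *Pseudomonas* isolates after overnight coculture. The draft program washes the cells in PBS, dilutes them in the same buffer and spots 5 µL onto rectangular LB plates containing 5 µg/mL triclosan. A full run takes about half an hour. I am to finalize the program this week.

The usual approach is to trust intrinsic triclosan resistance and multiply up the colonies in the last countable spot, but that can miss many living cells. About thirty minutes in PBS can impair colony formation on LB-triclosan, although neither exposure alone causes an evident loss. With washed cultures, I could lose roughly a quarter to three quarters, depending on the isolate. Recovery also seems to change with density, so I cannot program in a correction.

My most important edit is to break that pairing. I will spot onto Vogel–Bonner minimal agar without triclosan, provided it suppresses our partner strain. That needs testing, since it selects by metabolism. If the partner grows, I will keep triclosan and put LB broth in every wash and dilution reservoir, chilling the deck and moving quickly to limit growth. I will not assume that saline is safe, because nobody knows the mechanism.

Next I will validate the run. For each isolate, I will put three independent pure cultures through the robot in both PBS and LB, at the actual timing and temperature, and spot them on plain LB and the selective agars. I want a combination whose selective-to-plain ratio is near one. Streaking straight from broth would tell me nothing about the buffer. I will also spot the partner alone and uninoculated medium to check background.

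For real samples, the robot will transfer 20 µL into 180 µL down each series and spot several dilutions. I expect about a tenfold drop per step. If a confluent triclosan spot sits beside a nearly bare one, I will repeat on the minimal agar.

Finally, I will calculate CFU/mL as colonies × dilution factor ÷ 0.005 mL, accounting for any volume change during washing.

The evidence comes from one laboratory and covers only this approximate exposure time, so I will revalidate if our runs get longer.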